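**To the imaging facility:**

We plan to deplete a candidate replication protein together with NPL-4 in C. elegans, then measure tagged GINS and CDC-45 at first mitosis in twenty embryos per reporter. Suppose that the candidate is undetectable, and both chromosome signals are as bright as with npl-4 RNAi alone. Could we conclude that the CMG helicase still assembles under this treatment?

**Reply:**

You would be reading an early event from a late image, which can mislead when the evidence fades in between. In simulated digestion, for example, a drug's aqueous concentration can plunge and partly recover before the final sample.

In worm embryos, that problem makes dark mitotic chromosomes ambiguous. Failed activation can leave them as bare as failed assembly, although just after meiosis II, GINS persists on condensed chromosomes only in the activation case.

That ambiguity requires a missing signal, however, and yours would be at full strength. Helicase present at mitosis must have been assembled. Book the mitotic imaging as planned and, given that result, report that CMG assembles under your depletion conditions.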